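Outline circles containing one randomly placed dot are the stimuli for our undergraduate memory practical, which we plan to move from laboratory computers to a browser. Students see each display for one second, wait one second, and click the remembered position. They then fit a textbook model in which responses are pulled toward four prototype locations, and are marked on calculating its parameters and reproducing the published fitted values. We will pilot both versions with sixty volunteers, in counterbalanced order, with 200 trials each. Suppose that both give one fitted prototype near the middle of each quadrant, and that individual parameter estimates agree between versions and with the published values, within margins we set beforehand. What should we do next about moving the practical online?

What does this practical need the browser to preserve? Students must collect their own responses, fit a specified model and obtain values close to the published ones. The pilot tests that whole chain, so I need to ask whether anything could pass it and still spoil the class.

Screens and pointing devices will differ. Could that shift the estimates? Positions expressed relative to the circle's radius remove simple differences in scale, and a frame or two of timing error is only about 2 to 3% of a one-second interval. Trackpads may add some scatter, but with 200 trials, roughly fifty per quadrant, random error in a quadrant's mean shrinks about sevenfold. Any important systematic effect of the browser should appear in the direct comparison.

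Might agreement be flattering, because practice carries over or averages hide individual differences? Counterbalancing spreads practice across both versions. More importantly, the supposed result is agreement of individual estimates within margins fixed beforehand, across sixty people. That is positive evidence of a useful match, much stronger than merely failing to find a difference.

Then there is the model itself. Does recovering four central prototypes prove that memory really uses four? No, because a model given four prototypes can summarise a more intricate pattern of biases with four plausible locations. That would matter if the aim were to discover the true structure of spatial memory. Here, however, students are marked on calculating the textbook parameters and reproducing published values. Any simplification in the model is shared by the laboratory version, the browser version and the benchmark, so it cannot make the move unfair or the calculations wrong.

Given those pilot results, I would move the practical online as planned, with the same task, model and marking scheme. I am confident in that decision, since the pilot would have demonstrated the very performance on which the students will be assessed.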